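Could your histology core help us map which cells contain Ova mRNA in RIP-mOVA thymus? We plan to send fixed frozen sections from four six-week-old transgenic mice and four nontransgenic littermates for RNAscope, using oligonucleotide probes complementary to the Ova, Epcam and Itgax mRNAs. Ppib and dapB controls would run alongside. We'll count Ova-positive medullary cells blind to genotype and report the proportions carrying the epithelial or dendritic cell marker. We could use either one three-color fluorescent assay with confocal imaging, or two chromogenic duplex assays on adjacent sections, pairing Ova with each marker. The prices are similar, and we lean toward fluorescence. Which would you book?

Ova-expressing cells in the thymic medulla are likely to be rare and may carry few transcripts, while epithelial and dendritic processes intertwine closely. The main difficulty is assigning a few dots to the correct cell.

Fixation preserves RNA but also adds autofluorescence, and macrophages clearing dead thymocytes can contain granules resembling signal. At six weeks, age-related pigment should be limited, and dapB sections and blindly scored nontransgenic littermates will measure the remaining background. Protease treatment admits the probes but can damage tissue and release RNA, which morphology and Ppib would reveal.

The probes could in principle bind transgene DNA, but the standard assay is designed to detect RNA without denaturing chromosomal DNA, and such binding would appear as nuclear dots across cell types. Dendritic cells acquire ovalbumin protein from epithelium, which would confuse an antibody stain, but complementary oligonucleotides do not detect that protein. Binding to unrelated mouse transcripts would show up in the littermates.

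Chromogenic development gives a permanent signal, but it also deposits precipitate, so abundant Epcam staining could cover sparse Ova dots. Brightfield imaging superimposes cells through the section thickness, making an overlying dendritic process harder to distinguish from true coexpression. Adjacent sections also sample largely different cells. An Ova-positive, Epcam-negative cell on one slide could not reliably be tested for Itgax on the next.

Confocal illumination causes some bleaching, and fluorophores can bleed between channels, but amplified signals and routine sequential acquisition make these minor risks. Marker signal leaking into the Ova channel would again appear in the nontransgenic tissue. Optical sectioning reduces false overlap, and each Ova-positive cell can be scored as carrying either marker, both or neither, which directly supplies the intended proportions.

With prices similar and the relevant controls already included, the three-color fluorescent assay with confocal imaging is the one to book.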